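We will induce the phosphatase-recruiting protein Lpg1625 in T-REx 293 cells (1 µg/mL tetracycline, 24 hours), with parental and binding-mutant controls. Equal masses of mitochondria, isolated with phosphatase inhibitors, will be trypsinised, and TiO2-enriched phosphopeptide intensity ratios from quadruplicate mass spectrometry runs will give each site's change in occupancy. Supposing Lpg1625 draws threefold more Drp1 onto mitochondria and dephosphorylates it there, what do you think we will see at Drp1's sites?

The intensity of a phosphopeptide depends on both the amount of its parent protein and the fraction of that protein phosphorylated at the site. Loading equal masses of mitochondria equalises total protein, but Drp1 is mostly cytosolic, and its amount in this fraction is precisely what Lpg1625 changes. TiO2 enrichment then discards most of the unmodified peptides that would reveal that change.

The measured ratio will therefore be approximately three times the true occupancy ratio. A site with unchanged occupancy will appear to rise threefold. A site whose occupancy halves will appear to rise 1.5-fold, and one that falls to a third will look unchanged. Only a loss of more than two-thirds will register as a decrease, with even a 90% loss giving a ratio of 0.3. The distortion is thus as large as the likely effect. Neither control corrects it, since parental cells lack the extra Drp1, while a mutant that still recruits Drp1 would offer a fair comparison only if the amounts were shown to match.

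A smaller concern is coverage. Ser616 lies in a readily detected tryptic peptide, whereas Ser637 is flanked closely by basic residues and may be seen only through missed cleavages. Its absence would not demonstrate dephosphorylation.

Drp1's sites will most likely appear unchanged or increased, by up to about threefold, despite real dephosphorylation, and only strongly depleted sites will fall. These ratios cannot be read as occupancy changes. An unenriched aliquot of each digest should be analysed, and each phosphopeptide ratio divided by the Drp1 protein ratio obtained from its unmodified peptides. Targeted sites should then fall below one while untargeted sites remain near one. Blots of the same fractions for phospho-Ser616 and phospho-Ser637, normalised to total Drp1, would provide a check.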